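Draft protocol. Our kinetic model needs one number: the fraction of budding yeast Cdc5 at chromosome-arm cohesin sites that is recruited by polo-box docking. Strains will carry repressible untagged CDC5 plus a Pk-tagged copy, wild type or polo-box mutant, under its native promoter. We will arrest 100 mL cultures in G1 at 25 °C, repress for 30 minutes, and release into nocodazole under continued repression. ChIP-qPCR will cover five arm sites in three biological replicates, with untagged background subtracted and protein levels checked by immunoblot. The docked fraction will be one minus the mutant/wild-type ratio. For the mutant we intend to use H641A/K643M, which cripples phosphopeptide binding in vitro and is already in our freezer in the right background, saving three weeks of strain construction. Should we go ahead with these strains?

One minus the ratio equals the docked fraction only if the mutant loses essentially all docking while everything else stays comparable. I first wonder about leftover untagged Cdc5, since 30 minutes of repression is short. But Cdc5 is degraded through APC/C and Cdh1 in G1, and repression continues after release, so little should remain. Nocodazole holds both strains before the late mitotic steps where Cdc5 defects would separate them most. The immunoblot covers unequal abundance, and the untagged control covers background.

That leaves the allele. H641 and K643 grip the ligand's phosphate, so changing them cripples binding to an isolated phosphopeptide. However, the rest of the groove, including W517, still offers contacts to the neighboring residues. The Cdc5 polo-box domain can also bind partners such as Dbf4 without phosphorylation, through a separate surface. At cohesin sites, where potential partners are concentrated and several contacts can cooperate, weak binding could sustain substantial occupancy. The in vitro defect therefore doesn't establish that docking is abolished on chromosomes.

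Would that risk matter? If, for illustration, all recruitment were by docking and the mutant retained 60% of it, I would report 40% when the truth was 100%. None of the planned controls would expose that error, and all five sites could agree. A signal near background would be informative, but anything higher could mean either residual docking or another recruitment route. Since this single number goes straight into a model, three weeks seems a fair price for reducing that ambiguity.

I would not go ahead with these strains alone. I would build a more thoroughly disabled allele, adding groove substitutions such as W517F/V518A/L530A, and run it beside wild type and H641A/K643M, treating the calculated fraction as a lower bound if signal remains above background. I can't say that the freezer mutant will retain docking, but I am confident the present design could not recognize it if it did.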